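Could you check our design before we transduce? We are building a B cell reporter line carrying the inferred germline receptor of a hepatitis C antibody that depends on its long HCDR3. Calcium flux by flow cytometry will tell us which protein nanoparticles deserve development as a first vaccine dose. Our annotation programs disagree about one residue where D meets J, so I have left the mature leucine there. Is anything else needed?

A quick flux result could credit a particle with activating precursors when it really depends on that leucine. Switching to the D-encoded residue may not help, because recipients generate their own junctions and may mostly carry something else. Settle this before transducing.

1. Obtain deep heavy-chain data from several unexposed people. Relevant sequences can be rarer than one per million.
2. Revert the clearly templated D and J positions.
3. Search from the D motif through the J-encoded HCDR3 end, fixing the spacing, anchoring the end and replacing leucine with a wildcard. Permit mature or germline residues at mutated D sites, and leave the V-D junction open.
4. Begin with your loop length, broadening if matches are few.
5. Calculate every residue's share of matches, counting each clonotype once per donor.
6. Install the commonest residue, even at the cost of your signal.

Check that it appears across donors and still leads with any one removed. Flag thin or close counts as uncertain. Evidence for this approach is narrow, so confirm active particles on receptors with other natural junctions.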